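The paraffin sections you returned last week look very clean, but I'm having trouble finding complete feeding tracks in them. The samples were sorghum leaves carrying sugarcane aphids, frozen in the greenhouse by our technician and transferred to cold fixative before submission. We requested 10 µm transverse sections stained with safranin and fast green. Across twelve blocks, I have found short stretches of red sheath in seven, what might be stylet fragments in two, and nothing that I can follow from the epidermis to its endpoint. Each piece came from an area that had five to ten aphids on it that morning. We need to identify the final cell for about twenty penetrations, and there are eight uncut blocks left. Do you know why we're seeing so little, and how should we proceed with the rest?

Most likely, the tracks are passing out of the section plane. They curve and branch, so one 10 µm section rarely holds a whole penetration. Some aphids may also have left or been dislodged before fixation, leaving empty sheaths, and five to ten aphids give few targets in a block.

I would hold the eight blocks while we check the sections on either side of each red fragment. If the sheath continues, you may be able to reconstruct it from photographs. If sections were skipped, we should check what remains in those blocks.

Then I would proceed as follows:

- Ask your technician how the leaves were frozen, and inspect the blocks for bodies to target. Keep those without, since frozen aphids often snap off and leave their stylets embedded.
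- Have us cut two blocks as complete, numbered serial ribbons at 12 to 15 µm, with minimal trimming.
- Keep the fast green light, since it displaces safranin, and photograph each track through consecutive sections at 40x.
- Score a final cell only when the following sections show no continuation. Record stylet tips separately from empty sheath ends, which may be abandoned probes.

If those two give about five endpoints between them, we can cut the rest. Otherwise, twenty is unlikely without new material. For that, cage twenty to thirty aphids on a marked 5 mm patch overnight, freeze them in place and submit only that patch. If you pour liquid nitrogen, try the face opposite the aphids, since a direct stream tends to knock them off and pull out their stylets.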